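In GLUTag enteroendocrine cells, the Gq inhibitor YM-254890 (YM) itself suppresses GLP-1 secretion evoked by forskolin plus IBMX. This stimulus raises cAMP directly, so it looks like a neutral background for testing an introduced receptor's Gq dependence, but suppression occurs even without the added receptor. It is strong at 3 µM and persists at 100 nM, roughly the dose that robustly inhibits receptor-driven calcium flux. Reading the drop as a receptor effect could make a stimulatory receptor look Gq-dependent, or hide relief from an inhibitory one.

The cause is unknown. YM might act off target, or cAMP-driven secretion might need basal Gq activity.

To avoid the suppression, stimulate with 300 nM phorbol 12-myristate 13-acetate (PMA). It raises secretion about fourfold, and YM does not detectably reduce that response. The cost is that PMA can reveal a receptor less well: with the inhibitory receptor GPR17, constitutive inhibition disappears and agonist-driven inhibition is marginal. PMA also activates protein kinase C downstream of Gq, so it might bypass the pathway you are testing. Its ability to reveal a Gq-dependent effect isn't established.

1. Titrate YM against agonist-evoked calcium flux and take the lowest maximally inhibiting dose, checking that calcium responses to 15 mM KCl survive. Workable secretion conditions are 100 nM YM, a 15-minute pretreatment, and two hours of stimulation in 1 mM glucose.

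2. Measure basal, stimulus-only and stimulus-plus-agonist secretion, each with and without YM, in control and receptor-expressing cells. Confirm both that YM spares the stimulus and that your receptor's effect is detectable.

3. If PMA hides the effect, try 50 mM KCl first. On limited evidence it largely escapes suppression, but whether it reveals receptor effects needs checking.

4. Express secretion with agonist as a percentage of stimulus-only secretion, separately for vehicle and YM, and inspect raw values too. This comparison is also workable with forskolin/IBMX (10 µM each), and for GPR17 it gives the same answer as PMA. A conclusion resting on that suppressed baseline alone is provisional.

Whether suppression extends to other cells, other Gq inhibitors or other cAMP-raising stimuli is open, so run the stimulus-only control there too.

Judge Gq dependence with a stimulus that YM spares and that still shows your receptor's effect. An effect that then shrinks with YM supports Gq involvement. If a clear effect is unchanged, read it as not needing Gq, although PMA might hide an additional Gq contribution through protein kinase C.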